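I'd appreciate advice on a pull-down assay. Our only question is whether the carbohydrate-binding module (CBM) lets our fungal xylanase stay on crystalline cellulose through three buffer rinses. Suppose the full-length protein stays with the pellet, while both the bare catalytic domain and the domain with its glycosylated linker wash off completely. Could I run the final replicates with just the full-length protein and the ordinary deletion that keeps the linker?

Yes, that pair would be enough. The choice of truncation becomes a concern when you measure a CBM's contribution to biomass hydrolysis. On milled straw, a leftover linker can raise the xylanase dose required and make the module seem more valuable. Reports from different groups conflict, so anyone measuring that benefit should check both truncations on their feedstock.

You are asking only what survives rinsing on cellulose, and in the case you describe, both truncations wash away. Swapping one for the other could not alter your answer.

Incubate equal molar amounts of the full-length enzyme and the deletion with equal portions of cellulose. Pellet the cellulose, rinse three times in the same way, and run the unbound, rinse and pellet fractions on a gel. Include tubes without cellulose so that precipitated protein is not mistaken for bound protein. If the replicates show only the full-length enzyme remaining on the cellulose, conclude that the CBM gives it rinse-resistant binding.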